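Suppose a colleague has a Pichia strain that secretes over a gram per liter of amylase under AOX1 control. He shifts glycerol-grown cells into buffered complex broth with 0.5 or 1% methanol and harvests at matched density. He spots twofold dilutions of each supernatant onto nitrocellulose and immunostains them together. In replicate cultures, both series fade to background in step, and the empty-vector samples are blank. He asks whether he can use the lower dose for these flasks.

An enzyme-amplified stain reports differences in amount only while it is below saturation. That is why equally dark patches of a strong secretor, grown for hours on a membrane, can conceal very different outputs, even between zero and 1% methanol. Here, however, he diluted the supernatants, and the spots fade together through the responsive range. A large difference would have shifted one series along the row. The ordinary conclusion holds: the yields are similar within the resolution of twofold dilutions, and he can use 0.5%.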